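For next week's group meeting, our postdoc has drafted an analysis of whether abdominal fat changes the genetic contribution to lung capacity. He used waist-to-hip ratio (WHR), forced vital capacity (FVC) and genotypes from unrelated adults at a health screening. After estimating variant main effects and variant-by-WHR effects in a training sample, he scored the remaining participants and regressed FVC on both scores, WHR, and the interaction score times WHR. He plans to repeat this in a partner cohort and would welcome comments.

What stands out is that WHR, the supposed environment, is a heritable trait. If lung capacity modifies its genetic effects, measured WHR holds a genotype-by-FVC component, so his product term smuggles FVC into the predictors. The partner cohort would reproduce that bias, and robust standard errors would not cure it.

The remedy is to multiply by genetically predicted WHR, which lacks that component. He should fit WHR ~ dG + covariates per variant in training, calculate S_WHR = ΣdG in the remaining participants, and standardize the traits and scores. Keeping his main-effect score S_add and interaction score S_int, he should test the product in:

FVC ~ S_add + measured WHR + S_int + S_int×S_WHR + covariates

Next comes the mirror analysis, with WHR as outcome, two fresh scans and correction for both tests.

He should expect reduced power, and abandon this approach if S_WHR predicts WHR weakly. A signal confined to his original model remains ambiguous, while even a clear asymmetry is no proof of cause. The supporting evidence is primarily simulated, so he should verify error rates and power by simulating null and one-way interactions on these genotypes.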